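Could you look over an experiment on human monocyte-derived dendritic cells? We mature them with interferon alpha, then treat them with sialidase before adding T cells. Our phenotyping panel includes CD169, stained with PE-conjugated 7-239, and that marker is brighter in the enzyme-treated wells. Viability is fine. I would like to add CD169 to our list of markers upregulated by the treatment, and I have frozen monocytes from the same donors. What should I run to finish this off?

Repeat the staining with clone 7D2 alongside before you call this upregulation. CD169, or Siglec-1, binds sialic acids on the cell that carries it. This cis masking can reduce 7-239 binding despite the antibody's nanomolar affinity, so sialidase can brighten the stain by exposing receptor that was already there. Although 7D2 also blocks the ligand site, it is much less sensitive to masking and is the better guide to quantity.

1. Divide each donor's cells between buffer and Clostridium perfringens neuraminidase at 0.4 U/ml. Incubate both for one hour at 37 °C, and verify that the enzyme lowers MAL-II staining.
2. Stain with 7-239 and 7D2 in separate tubes, with background controls. Combining probes can alter their binding.
3. Run a dilution series of each on both preparations. A curve that levels off on untreated cells does not establish complete labeling.
4. Within each donor, calculate each clone's fold change as (treated median − its background) / (buffer median − its background). Divide the 7-239 fold change by the 7D2 fold change to obtain an uncalibrated index of unmasking.
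5. Test whether GM3 liposome binding increases and whether blocking Siglec-1 prevents it. Leave this readout unnormalized to 7-239, since both respond to exposure.

If the index consistently exceeds one and 7D2 hardly moves, describe CD169 as more accessible, with similar surface abundance. If both antibodies give substantially more signal, upregulation remains possible, and you should test it by immunoblotting biotinylated surface proteins.

These clone behaviors are known from a mouse line overexpressing the human receptor, and they need validating in primary dendritic cells. I would therefore include the surface blot in your first run if cell numbers allow. It will tell you whether you can rely on 7D2 for the remaining donors.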